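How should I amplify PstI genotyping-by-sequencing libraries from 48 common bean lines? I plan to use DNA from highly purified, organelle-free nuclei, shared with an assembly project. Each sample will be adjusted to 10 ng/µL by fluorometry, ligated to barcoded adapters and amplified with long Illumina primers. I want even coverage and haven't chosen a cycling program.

Best answer: Unequal input is the usual concern, but your fluorometric normalisation covers that.

Your setup does resemble one where judging products by length misleads, since different molecules can migrate together. In DNA replication assays, for example, a band credited to restarted copies can also hold copies of the opposite strand. With total bean DNA, a 90 bp product passes for primer dimer, although it probably arises from primers annealing partially to mitochondrial DNA. That calls for Triton X-100 depletion of organelle DNA and two-step PCR at 72°C.

However, a mitochondrial product needs mitochondrial template, and your purified nuclei supply none. Use the conventional three-step program for your primers, with just enough cycles for adequate yield, and clean up the library as usual.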